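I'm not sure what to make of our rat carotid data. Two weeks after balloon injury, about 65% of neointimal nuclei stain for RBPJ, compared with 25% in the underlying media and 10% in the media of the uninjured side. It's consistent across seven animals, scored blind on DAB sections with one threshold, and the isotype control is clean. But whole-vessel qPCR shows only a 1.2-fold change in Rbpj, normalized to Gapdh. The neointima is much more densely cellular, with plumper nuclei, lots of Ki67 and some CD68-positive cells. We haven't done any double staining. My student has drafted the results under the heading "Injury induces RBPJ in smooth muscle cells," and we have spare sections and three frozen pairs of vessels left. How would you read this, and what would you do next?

You have more detectable RBPJ in the neointima, but haven't yet shown induction or identified the cells. RBPJ is normally widespread, so 10% in uninjured media suggests the stain misses baseline protein. A modest change in abundance, nuclear size or epitope accessibility could push many nuclei over your threshold, and some will be macrophages. The qPCR settles little, since it averages cell types and Gapdh can shift with injury.

1. Check the clone and repeat with an independent antibody for total RBPJ, such as D10A4, because an isotype control doesn't establish specificity. If uninjured media now stains broadly, the original contrast was largely about detection. If you used T6709, its staining can track Notch activation, so injury could raise the signal without adding protein. That may not hold in every tissue or lab, so check adjacent sections for cleaved Notch1.
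2. Costain total RBPJ with smooth muscle alpha-actin and CD68, and compare nuclear intensities per animal. Injured smooth muscle loses markers, so actin-negative cells remain ambiguous.
3. Rerun existing cDNA for Rbpj, Hey1, Hey2 and HeyL against two or three stable reference genes.
4. Save the frozen pairs for a western once the antibody is settled, removing the adventitia and normalizing to histone H3.

For now, I'd use the heading "Nuclear RBPJ immunoreactivity is increased after carotid injury." Your student's version becomes defensible if the total RBPJ stain and blot agree and the increase is in smooth muscle cells.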